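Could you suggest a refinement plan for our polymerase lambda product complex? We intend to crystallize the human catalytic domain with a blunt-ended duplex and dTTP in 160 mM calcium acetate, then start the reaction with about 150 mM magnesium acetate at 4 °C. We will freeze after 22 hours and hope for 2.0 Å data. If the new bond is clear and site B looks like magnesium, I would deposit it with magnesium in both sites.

Leave site A unnamed until you have tested it. Under conditions like yours it can hold more calcium than magnesium, even when B has fully exchanged and much of the DNA has been extended. Don't assume a particular ratio, because the evidence comes from refined occupancies in just one crystal form.

First, finish the protein, DNA and site B, and keep their occupancies unlinked from A. Next, run parallel refinements with A as magnesium, as sodium and as calcium plus magnesium. Use weak distance restraints, since tight ones would impose the answer, and compare residual density and each metal's B-factor with those of its ligands.

Long bonds, near 2.4 Å, without surplus density could mean sodium or incomplete calcium occupancy. Settle that with an anomalous difference map, using the DNA phosphorus peaks to confirm sensitivity.

Deposit magnesium if it fits cleanly with bonds near 2.1 Å. If the bonds are long and there is surplus density or anomalous signal, deposit a model containing calcium at its refined occupancy.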